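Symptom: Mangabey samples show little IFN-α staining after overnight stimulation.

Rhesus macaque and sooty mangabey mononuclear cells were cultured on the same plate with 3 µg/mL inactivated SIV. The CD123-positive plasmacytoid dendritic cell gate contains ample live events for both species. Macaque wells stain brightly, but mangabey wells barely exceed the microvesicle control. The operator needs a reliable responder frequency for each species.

Most people first raise the virus dose or try another antibody, but neither recovers cytokine that has left the cell. Mangabey IFN-α expression is high by 2 hours and declines ahead of the macaque's. A late secretion block can thus work well for macaques while missing most of the mangabey burst.

Remedy: Look up when brefeldin A was added. Repeat with 10 µg/mL at 2 hours after stimulation in every well, collecting at 18 hours. Earlier addition has not been validated. Check the collection log too, and eliminate any wait before isolation, as even a few hours may depress mangabey responses. Include 10 µM CL097, which should make roughly half the gated cells positive in either species.

Confirmation: Direct support for these fixes is limited, so test blocks at 2, 4 and 8 hours on one bleed. Follow IFN-α mRNA without brefeldin A at those times and at 18 hours. Abundant early message with little staining calls for a timing check before any diagnosis of faulty signaling. Some animals and virus strains do give lower values.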